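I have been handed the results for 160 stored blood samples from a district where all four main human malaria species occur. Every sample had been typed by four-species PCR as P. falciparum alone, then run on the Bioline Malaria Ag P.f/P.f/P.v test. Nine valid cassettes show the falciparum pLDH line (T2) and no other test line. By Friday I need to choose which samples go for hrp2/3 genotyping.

My first question is whether those nine could be another species. In untyped patients I would code a lone T2 as malaria of unresolved species, because P. malariae and P. ovale can produce it. Laboratories differ on how often, so anyone using untyped blood should check against PCR.

Here, though, PCR has already found only falciparum in every tube. I can take T2 at face value. I will list all nine as falciparum with a negative HRP2 line and send them for genotyping, which will establish whether the genes are missing.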